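To map brain activity, neuroscientists film a calcium indicator through a mouse's cleared skull. Running, however, can produce a quick brightening and slow dimming unrelated to calcium. Blood absorbs some of the light, and the brightening possibly comes from vessels narrowing.

Materials scientists follow crosslinking in silk and tissue gels by rising fluorescence. Their reagents also weaken the tissue's native glow, possibly through oxidation, so crosslinking reads low. Each treatment alters the optics of something besides its target.

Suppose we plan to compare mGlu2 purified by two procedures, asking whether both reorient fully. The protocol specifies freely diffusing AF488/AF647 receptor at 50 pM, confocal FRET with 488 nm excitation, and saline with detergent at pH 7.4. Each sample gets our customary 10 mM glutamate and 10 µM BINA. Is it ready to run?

Our treatment also reaches the whole illuminated volume, so whatever it does to the background lands in the measurement. Where those experiments had blood or tissue, we have BINA solution. By a different route, probably fluorescence, it adds counts at 488 nm. Single-receptor bursts become harder to find, and both purifications could look poor.

Happily, we can remove most of our interfering material. Change BINA from 10 µM, which suits green excitation, to 1 µM. Experience is limited to one setup, but with 10 mM glutamate the bursts stand out and reorientation remains complete. Check protein-free blanks, and subtract the remaining background separately for each channel and ligand condition.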